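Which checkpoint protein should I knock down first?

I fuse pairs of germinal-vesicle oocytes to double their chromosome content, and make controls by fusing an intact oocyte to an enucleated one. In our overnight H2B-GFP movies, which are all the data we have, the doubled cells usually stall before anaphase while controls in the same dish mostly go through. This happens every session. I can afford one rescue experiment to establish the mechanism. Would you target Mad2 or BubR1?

Before buying either reagent, find out whether the doubled cells stall when nobody films them. Doubling could make them more vulnerable to illumination or the chamber, which controls in the same dish would not reveal. That would recur every session. A knockdown might even override the stall, leaving you with a mechanism for an imaging artifact.

Divide both kinds of fused cell from each batch between microscope and incubator, keeping reporter, medium and timing matched. Count polar bodies in all four sets together, and verify segregation on spreads.

For each location, take the control fraction dividing minus the doubled fraction. The microscope gap minus the incubator gap estimates how much depends on imaging. Its standard error is roughly √Σ[p(1−p)/n], summing over the four sets, with p the fraction dividing and n the number of cells.

If a substantial gap survives in the incubator, do your rescue there. If it vanishes, with a confidence interval tight enough to exclude a gap you would care about, work on gentler imaging and see whether division returns.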